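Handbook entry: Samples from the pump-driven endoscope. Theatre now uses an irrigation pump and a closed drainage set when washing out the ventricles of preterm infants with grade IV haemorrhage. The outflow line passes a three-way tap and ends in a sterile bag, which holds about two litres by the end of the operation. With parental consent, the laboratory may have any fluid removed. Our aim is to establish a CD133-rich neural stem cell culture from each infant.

The culture should come from the bloody cerebrospinal fluid (CSF) present before the pump starts. The bag offers far more fluid, but expect lavage to give cultures that are only about a quarter CD133-positive, against roughly two thirds for undiluted CSF.

1. Before surgery, ask for a 50 mL syringe on the outflow tap. The surgeon should draw CSF with minimal suction before any Ringer's solution enters. This step matters most, because CSF that reaches the bag cannot be separated from the washes.
2. Cap the syringe, label it "first draw" and process it alone. Adding cells from the bag would probably reduce purity, so any backup gets its own flask.
3. Centrifuge at 370 × g for 10 minutes. Do so promptly, since safe holding conditions are unknown.
4. Resuspend in DMEM/F12 with N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL EGF, 20 ng/mL FGF2 and 10 ng/mL LIF. Leave the red cells in, as cultures establish despite them.
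5. Plate on Matrigel or poly-L-ornithine/laminin for attachment. Try several densities, because no starting density is established.
6. Change the medium at 24–48 hours, looking for small aggregates among the erythrocytes as a sign of establishment.
7. Reseed at 12,000 cells/cm² at each passage, allowing about four days per doubling.
8. Confirm identity at passage 3. Expect roughly 60% CD133-positive cells by flow cytometry, with wide donor variation, and no CD45. Most cells should express SOX2, nestin and NKX2.1, with little PAX6.

Do not count on the medium to rescue a culture started from the bag, because the gap remains after expansion. Shed germinal zone cells may collect in standing CSF and leave with the first draw, although this is untested. The evidence is limited, so check it here by growing both fractions from the same infants and staining at the same passage.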